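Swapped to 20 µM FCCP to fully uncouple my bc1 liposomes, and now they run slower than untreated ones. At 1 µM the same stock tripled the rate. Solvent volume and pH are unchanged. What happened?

You've most likely overshot into inhibition. FCCP uncouples at low concentrations, but it accumulates in the membrane, and at tens of micromolar it can inhibit respiratory enzymes, including bc1. Uncoupling alone would bring the rate to a plateau, so falling below the untreated rate means a second effect. Your threefold stimulation at 1 µM shows well-coupled vesicles and may already be the maximum.

Go back to 1 µM, or titrate 0.1, 0.25, 0.5, 1, 2 and 5 µM in separate runs and take the lowest concentration on the plateau. Keep the lipid concentration fixed, because the effective dose depends on how much membrane is present.

To confirm the cause, add 1 and 20 µM FCCP to bc1 in detergent, where there is no gradient to collapse. Slowing at 20 µM points to direct inhibition. No effect is less conclusive, because micelles can soak up FCCP, but would suggest a disturbance of the bilayer or quinol access. Subtract an enzyme-free blank at each dose, since quinol reduces cytochrome c on its own.

For an independent check that uncoupling is complete, try valinomycin plus nigericin, about 0.1 to 0.5 µM each with 50 mM KCl. If that matches your best FCCP rate, use it as the fully uncoupled value.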